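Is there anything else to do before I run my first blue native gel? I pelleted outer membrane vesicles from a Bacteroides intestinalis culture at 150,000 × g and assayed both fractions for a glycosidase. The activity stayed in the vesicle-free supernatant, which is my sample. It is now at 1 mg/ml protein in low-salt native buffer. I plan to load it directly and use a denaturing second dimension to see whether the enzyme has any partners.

Your plan is fine. The samples that may need more work are detergent extracts of the vesicles themselves. Dissolving those membranes releases a lot of lipid, which is suspected of causing smears, and diluting with 0.5% dodecyl maltoside buffer before reconcentrating over a 100 kDa membrane can help. You are running the soluble fraction, so the membranes were left in the pellet. That treatment has no purpose here, and a small enzyme could pass through the filter.

Give the sample a short, cold spin, add glycerol if your buffer lacks it, and load it next to native markers. Coomassie G-250 in the cathode buffer is generally enough for a soluble sample without detergent. Trying two or three loadings will help you find one that is visible without overloading. Afterwards, cut out the lane, soak it in SDS buffer with reducing agent, and run it on the second gel.

Locate your glycosidase by antibody or mass spectrometry, then look directly above and below it for possible partners. Confirm any candidates independently, because unrelated proteins can migrate together.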